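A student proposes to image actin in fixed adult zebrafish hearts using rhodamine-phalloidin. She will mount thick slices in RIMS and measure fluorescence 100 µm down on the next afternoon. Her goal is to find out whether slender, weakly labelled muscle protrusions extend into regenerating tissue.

**Why might she miss properly stained protrusions?**
Iohexol in RIMS suppresses the fluorescence of rhodamine and other xanthenes, so faint structures can merge with background.

**What could preserve more signal?**
She could use a medium containing less iohexol, such as OPTIClear. It still causes some dimming, and its superiority in fish heart is unproven.

**How should she choose?**
She should image practice slices in buffer, then in each medium the next afternoon, at 100 µm with the same settings. She should change to OPTIClear only if signal over background improves.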